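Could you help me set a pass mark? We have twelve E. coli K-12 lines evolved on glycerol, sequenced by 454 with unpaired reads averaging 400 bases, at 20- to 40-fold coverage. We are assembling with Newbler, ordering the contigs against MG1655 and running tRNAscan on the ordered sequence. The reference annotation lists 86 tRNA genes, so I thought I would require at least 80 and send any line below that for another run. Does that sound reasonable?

That mark would probably fail every line. Expect about 46 genes, roughly half the reference count.

Many tRNAs sit in tandem arrays and rRNA operons that your reads cannot span. Contigs break there, and ordering can discard the short pieces. An array usually disappears entirely, and most operon tRNAs go too, so even counting each duplicated gene once sets the bar too high. Here is what I would do.

1. Start with a window of 39–53. It is not a validated threshold and applies only to this strain background and kind of pipeline.
2. Run tRNAscan on MG1655 itself, to separate annotation differences from assembly losses.
3. Process several trusted assemblies identically and recentre the window on their median. Record that you scan only the ordered sequence.
4. Align outliers to MG1655. Gaps at shared repeat breaks are expected, but investigate any isolated tRNA missing from unique sequence.

Please don't buy another run to raise the count, because more reads of that length will break at the same places. Contig number is a better guide to inadequate depth.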